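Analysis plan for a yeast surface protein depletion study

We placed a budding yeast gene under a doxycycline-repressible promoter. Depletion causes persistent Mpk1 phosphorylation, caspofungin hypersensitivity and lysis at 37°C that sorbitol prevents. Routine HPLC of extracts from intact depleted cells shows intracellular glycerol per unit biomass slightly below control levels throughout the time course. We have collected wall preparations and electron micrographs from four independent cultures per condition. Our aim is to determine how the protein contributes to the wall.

We will analyze the depletion as a candidate wall biogenesis defect. That reading would be unsafe if accumulated glycerol were raising turgor, which can produce these phenotypes despite a fortified wall. Glycerol never exceeds control levels here, so suppression experiments with GPD1 and GPD2 deletions are not planned.

The primary outcomes will be glucan, mannan and chitin per unit of cell dry mass. For each polymer, we will calculate the change caused by doxycycline in the repressible strain and subtract the corresponding change in its parent. We will report these differences with 95% confidence intervals and apply Holm correction to the three tests.

Wall thickness will be a secondary outcome, measured on coded micrographs of unlysed cells. Measurements will be averaged within each culture, since cultures are the independent replicates.

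A polymer that declines before lysis begins will be taken as the leading candidate for the affected process. Later increases in chitin or thickness will be treated as possible compensation. A direct role in synthesis will require separate biochemical confirmation.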